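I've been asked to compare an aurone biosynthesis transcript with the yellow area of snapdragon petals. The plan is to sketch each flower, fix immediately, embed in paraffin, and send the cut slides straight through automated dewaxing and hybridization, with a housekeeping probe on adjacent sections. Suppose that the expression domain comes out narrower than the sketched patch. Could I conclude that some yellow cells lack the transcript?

The obvious fear is patchy RNA preservation, but the housekeeping probe should expose that. What bothers me more is that the plan takes one measurement from outside the specimen, as though preparation must erase it inside. Abundant or enclosed substances can be surprisingly hard to wash out. Pigmented rat eyes can keep most of a drug through brief formalin fixation, for reasons still unclear.

My equivalent is the yellow pigment. Using a sketch in its place means comparing a full-sized patch with shrunken tissue, so expression could look too narrow even if it matched exactly.

In snapdragon, aurone and anthocyanin patterns can still be visible in wax, with the loss coming at dewaxing and afterwards. I'll check a trial section and, if yellow shows, hold the slides back from the machine until every section is photographed at fixed exposure and white balance. Afterwards I'll image the same fields, align on anatomy, and count epidermal cells between the boundaries in several flowers. Only a gap larger than my alignment error will count, and I'll describe it as absence at that stage, since pigment can outlast its transcripts.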